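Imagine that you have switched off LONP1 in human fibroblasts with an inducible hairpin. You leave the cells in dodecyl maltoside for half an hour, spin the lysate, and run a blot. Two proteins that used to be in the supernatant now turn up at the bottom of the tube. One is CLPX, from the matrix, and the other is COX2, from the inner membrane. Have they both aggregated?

You can't tell yet, because the centrifuge collects stubborn aggregates and loosely held material together. Sonication can free much of a membrane protein like COX2 while aggregated CLPX stays behind, and that would reverse your answer.

So split your induced and uninduced lysates, and sonicate one tube of each, cold, in detergent, before spinning. Then compare the fraction of each protein that pellets. If the extra COX2 holds, you have support for aggregation. If it lets go while CLPX holds, call it sonication-sensitive. Whether it was properly folded remains an open question.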